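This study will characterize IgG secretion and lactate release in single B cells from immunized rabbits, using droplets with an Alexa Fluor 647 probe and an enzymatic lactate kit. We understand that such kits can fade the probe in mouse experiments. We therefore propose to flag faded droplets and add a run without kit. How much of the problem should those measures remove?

These measures prevent misleading summaries, but they restore none of the lost paired readings. Retaining flagged cells avoids the shift toward lower lactate caused by discarding them, and the kit-free run supplies population IgG. Each faded cell's own secretion remains unknown.

With MAK064 and mouse splenic B cells, about 10–60% of occupied droplets are affected. We will establish the rabbit figure by imaging cells with and without kit, including the most activated samples, plus a cell-free mixture of kit and lactate. Absence of fading will permit the combined assay. Fading in the cell-free mixture as well will prompt a different dye or kit and another live-cell check.

Images will be collected at ten-minute intervals. Loss will equal 100 × (initial − minimum subsequent whole-droplet intensity) / initial intensity. Droplets exceeding the median loss of occupied kit-free controls by over three standard deviations will be flagged, reviewed for mistracking and counted by condition.

Flagged cells will contribute lactate data, with IgG coded as unmeasurable. We will restrict paired conclusions to unflagged cells and report population IgG from the kit-free run.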